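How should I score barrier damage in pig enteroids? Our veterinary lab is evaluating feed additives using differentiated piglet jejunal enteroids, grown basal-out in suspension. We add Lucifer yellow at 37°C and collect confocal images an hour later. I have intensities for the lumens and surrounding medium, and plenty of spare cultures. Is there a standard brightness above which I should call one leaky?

First, run a time course on untreated enteroids to see whether their lumens become brighter than the medium. Differentiated human jejunal enteroids in this orientation can concentrate Lucifer yellow, probably because BCRP pumps it across the apical membrane. Damage lets it escape, so your threshold could condemn the healthiest ones. The evidence rests on one human line, the pump's role is inferred, and other labs report mixed results, so you need to check in pigs.

If yours accumulate dye, measure how well they keep it.

1. Verify orientation with actin or ZO-1 staining. Tally small, round, thin-walled enteroids separately, since their barriers may be immature.
2. Load with 100 µM dye at 37°C for 30 minutes, adjusting the time to match your plateau.
3. Follow roughly 40 enteroids per condition for 90 minutes in medium containing calcium. At each time, calculate R = lumen intensity / adjacent bath intensity.
4. Express retention as R(t)/R(0), where zero is the end of loading. Sealed lumens should stay fairly steady.
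5. Add enough EDTA to exceed the divalent cations, and reimage after 30 minutes. The signal should drop steeply, with R approaching one if dye remains outside.
6. Pick a retention cutoff separating untreated from EDTA-treated enteroids. Pass those that load, retain and release. Report any that never load as ambiguous, because either a leak or weak pumping could be responsible.

Ongoing pumping can conceal a modest leak, so also rinse away the bath dye in one sample and follow background-subtracted luminal intensity relative to its starting value. Load another sample with the BCRP inhibitor Ko143 to test the mechanism, particularly as feed additives might affect transport.

If healthy controls instead stay dark and fill only after EDTA, ordinary exclusion scoring is suitable. You can also score exclusion with 4-kDa dextran, though it may miss small defects.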